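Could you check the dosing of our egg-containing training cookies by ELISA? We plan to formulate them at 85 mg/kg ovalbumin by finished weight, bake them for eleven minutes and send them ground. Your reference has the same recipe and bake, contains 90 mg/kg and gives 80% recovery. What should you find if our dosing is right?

You would be correcting one material with a factor from another, which misleads when they differ in something that governs the factor. CT software tuned to iodine, for example, overcorrects calcium for body size. For egg in cookies, concentration is such a property: recovery can be less than half as good at a few mg/kg, so a rich reference understates traces about twofold.

That error needs a gap in concentration, and 85 against 90 mg/kg leaves essentially none. Expect a raw result near 68 mg/kg. We will extract your cookies beside our reference and divide by 0.80 as usual, which should return about 85. No additional references are needed.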